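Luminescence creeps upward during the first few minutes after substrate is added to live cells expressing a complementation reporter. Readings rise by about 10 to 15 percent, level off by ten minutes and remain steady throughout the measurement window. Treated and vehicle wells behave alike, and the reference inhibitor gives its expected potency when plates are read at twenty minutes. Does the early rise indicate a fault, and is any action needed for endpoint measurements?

No, the early rise does not indicate a fault, and no corrective action is needed. An increase of 10 to 15 percent that settles within ten minutes is normal in live cells, because substrate takes time to mix, enter the cells and reach a steady concentration. Temperature equilibration can also contribute. The stable plateau, matching behaviour of treated and vehicle wells, and expected inhibitor potency all indicate that the assay is working.

Keep reading at twenty minutes, which is comfortably on the plateau, and write that interval into the protocol. When running several plates, stagger substrate addition so that each gets the same wait at the same temperature, and normalize to the vehicle wells on each plate. The time course is only worth repeating if you change the substrate formulation, medium, cell type or reading temperature.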